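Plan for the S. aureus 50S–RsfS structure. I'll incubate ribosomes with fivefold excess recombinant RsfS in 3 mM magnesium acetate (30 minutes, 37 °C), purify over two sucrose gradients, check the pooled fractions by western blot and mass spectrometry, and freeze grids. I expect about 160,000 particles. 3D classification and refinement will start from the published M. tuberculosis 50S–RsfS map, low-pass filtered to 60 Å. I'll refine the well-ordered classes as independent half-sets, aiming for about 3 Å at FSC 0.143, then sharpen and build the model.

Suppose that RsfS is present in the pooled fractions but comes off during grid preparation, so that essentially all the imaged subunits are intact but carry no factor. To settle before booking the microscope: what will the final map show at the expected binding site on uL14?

The starting map only guides the first alignments, and the reconstruction is built from the particle images. Could the RsfS in the reference imprint itself? That would need factor-shaped detail for noise to align to, but RsfS is only roughly 30–40 Å across, so filtering to 60 Å leaves at most a faint bulge. The 50S subunit gives a strong alignment signal, and each iteration replaces the reference with one derived from the data, so the bulge will fade.

The final map will show a well-resolved 50S subunit, plausibly near 3 Å, with uL14 exposed and no RsfS density at its binding site, despite the positive western blot and mass spectrometry.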